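A hasty reader credits every phosphorylated band on a gel to the kinase that was added. Yet substrate made in E. coli can arrive already carrying phosphate, probably from the bacterium, so the kinase's work is overstated.

Conversely, an antiviral acting on host cells can work in normal cells yet fail in mice lacking interferon receptors, possibly because it needs that signalling. In both cases, a standard host's peculiarity is charged to the experiment.

**Worked case**

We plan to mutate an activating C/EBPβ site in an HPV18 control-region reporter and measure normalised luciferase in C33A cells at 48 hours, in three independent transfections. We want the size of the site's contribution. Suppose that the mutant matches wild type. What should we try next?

Everything rests on one stock, whose deficiencies can pass for inactivity in whatever it tests. C33A corresponds to the mice, and the site to the drug, so a working site could be dismissed. Unlike the bacterial phosphate, this cannot be subtracted as a baseline.

Such mutations can be nearly silent in C33A while lowering activity about fourfold in HeLa, possibly because C33A has little of the coactivators BRM and BRG1. Findings differ between laboratories, so test both plasmids in both lines, with a known activating-site mutant as a control, and confirm loss of binding in vitro. Do not substitute C/EBPβ overexpression, which can stimulate papillomavirus promoters even in C33A. Estimate the effect where the control mutant loses activity.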